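A glowing cell perched on a cultured epithelial sheet looks, from above, like part of it. Counting it exaggerates reporter delivery into the sheet. Side views through the culture show which positive cells really belong to the layer.

Likewise, a membrane tension probe shows an apparently tense rim even where a cell is retracting. The image of the underside probably includes free membrane curving upward, which reads differently from membrane stuck to glass. If so, both measurements assign adjacent material to the structure studied.

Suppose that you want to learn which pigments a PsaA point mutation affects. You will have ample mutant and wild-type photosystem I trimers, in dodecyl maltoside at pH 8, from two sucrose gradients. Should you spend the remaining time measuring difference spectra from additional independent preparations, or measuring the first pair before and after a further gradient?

The parts match as follows.

- The trimer is the sheet, or the adhered membrane.
- Loose carotenoid is the perched cell, or the upturned membrane.
- The spectrum is the image that merges them.

Surplus pigment in the mutant would pass for a gain, and in the wild type for a loss. Replicates could reproduce either error. A cuvette has no side view, so separation must be physical.

Choose the further gradient, because two can leave unequal carotenoid that mimics mutation effects at 350–520 nm. Rerun both samples in parallel on 10–30% sucrose with 0.05% dodecyl maltoside, collect the trimers, and overlay the differences from each stage. Repeat if a feature only shrinks, and treat just the persistent ones as candidates for changes in integral pigment.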